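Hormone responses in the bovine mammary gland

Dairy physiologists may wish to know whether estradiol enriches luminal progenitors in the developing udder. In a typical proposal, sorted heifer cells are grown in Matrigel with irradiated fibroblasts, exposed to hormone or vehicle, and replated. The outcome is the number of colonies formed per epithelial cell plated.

The vehicle gels already contain a stimulus, the fibroblasts. With human cells, these can nearly double progenitor frequency, concealing most of estradiol's roughly twofold effect. Test the hormone on progenitors alone, at 50,000 per 50 µL gel, reserving feeders for replating. Human findings are mixed and may not transfer to cattle, so first check survival and compare both formats at equal density. Assess PGR, GREB1, H19 and ESR1 together at 24 hours, and possibly on day seven. PGR commonly responds, but flat PGR and TFF1 alone do not establish failure.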